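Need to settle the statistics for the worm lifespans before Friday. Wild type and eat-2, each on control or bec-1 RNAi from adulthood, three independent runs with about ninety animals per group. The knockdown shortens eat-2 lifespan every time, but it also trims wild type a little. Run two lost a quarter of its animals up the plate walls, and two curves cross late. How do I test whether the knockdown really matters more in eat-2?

Test the genotype by RNAi interaction, since separate log-rank tests cannot show that the effects differ.

1. Censor wall climbers when last seen alive, and report losses by group.
2. In R, fit `coxph(Surv(day, dead) ~ genotype * rnai + strata(run))`. With wild type and control as references, an interaction hazard ratio above one means knockdown hurts eat-2 more. Report its confidence interval, and add a plate random effect with `coxme` if recorded.
3. Check `cox.zph`. Late crossing among a few survivors matters little, but for a clear violation, use an accelerated failure time model, which compares proportional lifespan loss.
4. Show each run's estimate, and repeat without run two as a sensitivity check.

Give the percentage shortening in both strains too, because longer-lived eat-2 has more days to lose.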